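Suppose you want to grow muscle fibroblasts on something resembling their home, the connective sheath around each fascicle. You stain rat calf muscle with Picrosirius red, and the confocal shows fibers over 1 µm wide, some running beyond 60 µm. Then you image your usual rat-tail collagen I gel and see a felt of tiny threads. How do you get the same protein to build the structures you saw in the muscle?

Many of you will suggest gelling at 4 °C. Cold does enlarge fibers, but expect it to fall short of what you get by crowding the collagen with 8 kDa polyethylene glycol, or PEG, at 100% fractional volume occupancy.

The concentration in mg/mL is occupancy × M / (2.52 × R³). With occupancy 1, molar mass 8,000 g/mol and an assumed hydrodynamic radius of 2.5 nm, you need about 200 mg/mL. Make double that in PBS, mix it equally with 2.25 mg/mL collagen neutralized to pH 7.5, and incubate for an hour at 37 °C. Wash twice with PBS before seeding.

You might predict more nuclei and a finer mesh, yet this much crowding yields long, thick bundles. Would a bigger polymer do better? At equal occupancy it gives shorter, thinner fibers, perhaps because viscosity hinders assembly. Uncrowded gels are finest of all.

The evidence is narrow, so compare reflectance images of your gels with your sections using identical ridge detection. Measure stiffness too, since a roughly fivefold rise could itself change your fibroblasts.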